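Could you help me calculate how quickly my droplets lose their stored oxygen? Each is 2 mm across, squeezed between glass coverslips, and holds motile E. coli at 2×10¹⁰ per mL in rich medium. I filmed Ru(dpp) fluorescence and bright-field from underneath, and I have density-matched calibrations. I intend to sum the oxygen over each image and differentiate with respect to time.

Restrict the sum first. Your centres will exhaust their oxygen, so cells there will sink and dim the dye, adding fictitious oxygen to your totals. Well-mixed calibrations lack this sediment and cannot reliably correct it.

Trace the dense core in each bright-field frame, verify that its cells are motionless, and record it as inferred anoxic. Only in the swimming shell, apply c/c_sat = (F₀/F − 1)/(F₀ − 1), where F and F₀ are background-corrected sample and anoxic signals relative to air. Integrate over that changing shell, then differentiate. Use the whole droplet whenever no core exists.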